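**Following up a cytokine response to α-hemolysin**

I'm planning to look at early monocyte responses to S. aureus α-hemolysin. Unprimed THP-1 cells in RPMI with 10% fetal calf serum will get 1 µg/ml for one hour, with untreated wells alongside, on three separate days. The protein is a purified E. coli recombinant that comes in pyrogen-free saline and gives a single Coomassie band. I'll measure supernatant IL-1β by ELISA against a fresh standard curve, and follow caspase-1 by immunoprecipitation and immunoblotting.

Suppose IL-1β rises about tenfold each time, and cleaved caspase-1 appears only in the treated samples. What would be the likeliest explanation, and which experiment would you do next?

Secreting mature IL-1β requires a pool of precursor and an inflammasome to activate caspase-1. α-Hemolysin supplies the trigger within minutes by forming pores that let potassium escape, which activates NLRP3. Unprimed THP-1 cells hold little precursor, so even a tenfold rise may be modest in pg/ml.

An E. coli product could carry endotoxin, which neither a single band nor pyrogen-free saline excludes. However, endotoxin alone generally needs several hours to produce appreciable IL-1β secretion, and it is a poor trigger of rapid caspase-1 cleavage in these cells. It might add some precursor, but it is unlikely to generate both findings within one hour.

The likeliest explanation is therefore that α-hemolysin pores activate the NLRP3 inflammasome. I would next repeat the exposure after 30 minutes of pretreatment with about 1 µM MCC950 or vehicle, with a parallel arm in high-potassium medium. If both treatments suppress caspase-1 cleavage and IL-1β release, that would support potassium efflux acting through NLRP3.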